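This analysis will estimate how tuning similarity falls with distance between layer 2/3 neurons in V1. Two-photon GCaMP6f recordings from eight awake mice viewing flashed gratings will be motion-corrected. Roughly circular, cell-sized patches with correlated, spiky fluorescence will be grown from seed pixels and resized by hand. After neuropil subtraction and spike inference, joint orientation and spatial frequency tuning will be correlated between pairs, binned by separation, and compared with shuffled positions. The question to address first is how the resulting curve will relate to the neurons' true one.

Suppose we report clustering that isn't there, although the shuffled curve is flat. Working backwards, we reach the assignment of pixels to cells. Shuffling positions destroys both real clustering and shared fluorescence, so it cannot tell them apart.

Could we have counted a neuron's dendrite as its neighbour? It would be spiky, internally correlated and almost identically tuned. But dendrites running within the plane are elongated and roughly 1–2 μm wide, while we accept round patches about 10–15 μm across. Trunks cut in cross-section are round, but small, and usually belong to somata outside the plane. To add 0.05 to a distance bin, roughly one pair in fifteen would have to be a duplicate. That is unlikely with our size and shape criteria, provided hand resizing doesn't enlarge small specks into cells.

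Touching somata are a more plausible route, because they can share edge pixels and imperfectly subtracted background. Mutual mixing of 5% would add roughly 0.1 to their correlation. That could matter in the first bin, below about 20 μm, but direct spill cannot sustain a decline across well-separated cells, and subtraction should remove most of the broader background. Meanwhile, trial noise and imperfect spike inference pull correlations towards zero, mainly changing the curve's height.

We should therefore expect the curve to follow the true one in shape and approximate spatial scale for the active neurons sampled, with reduced amplitude and possible inflation among touching cells. Dendrites are unlikely to manufacture the trend. We can check outlines against the mean image, inspect close pairs for nearly identical transients, and replot without touching pairs and across reasonable neuropil coefficients. Split-half reliability will estimate the attenuation. A decline extending beyond the touching pairs can be read as real clustering, while one confined to them would need further validation.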